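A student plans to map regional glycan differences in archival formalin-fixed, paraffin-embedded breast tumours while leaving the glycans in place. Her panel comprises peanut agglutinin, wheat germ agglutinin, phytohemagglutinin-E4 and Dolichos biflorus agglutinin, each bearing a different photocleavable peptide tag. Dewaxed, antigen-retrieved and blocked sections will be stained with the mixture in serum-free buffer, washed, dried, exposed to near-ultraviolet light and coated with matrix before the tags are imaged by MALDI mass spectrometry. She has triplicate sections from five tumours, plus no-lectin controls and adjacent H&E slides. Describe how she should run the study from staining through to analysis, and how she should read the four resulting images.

Tagging could make wheat germ agglutinin (WGA) stick independently of sugars, which no-lectin controls would not reveal. However, sticking would have to rival binding to abundant sialic acid and GlcNAc, which is unlikely after blocking and washing. Competition with chitin hydrolysate on a spare section would confirm specificity.

The supporting reagents also act on lectins. Serum or milk blockers supply competing glycans, while residual citrate or EDTA can remove metals needed by the three legume lectins. Glycoprotein-free BSA and thorough rinsing avoid both problems.

The plan is therefore sound. She should stain with titrated lectins in Tris-buffered saline containing calcium and manganese, protected from light, then wash, rinse in ammonium bicarbonate and dry. Photocleavage, matrix coating and acquisition should be identical across sections. She should then extract each tag's peak, assess background from the controls, register the images to H&E and compare annotated regions within each tumour.

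Peanut agglutinin reports unsialylated Galβ1-3GalNAc, WGA reports GlcNAc and sialic acid, phytohemagglutinin-E4 reports bisected complex N-glycans, and Dolichos agglutinin reports terminal α-GalNAc, including blood group A. Each image shows the relative distribution of accessible motifs, largely on glycoproteins, since processing extracts many glycolipids. Brightness cannot be compared between lectins, because their affinities and tag responses differ.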